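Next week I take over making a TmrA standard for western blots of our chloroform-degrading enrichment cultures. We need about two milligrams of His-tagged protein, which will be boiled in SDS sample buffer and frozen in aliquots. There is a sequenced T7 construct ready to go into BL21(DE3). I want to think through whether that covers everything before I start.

What does this protein have to do? It has to run as a clean band, bind our antibody and be present in a known amount.

The strain would deserve more thought if I wanted dechlorination. TmrA lysates from stock BL21(DE3) can have little activity, and for enzyme assays I'd use pTrcHisA in DH5α with the B12 uptake plasmid pRSFDuet-BtuCEDFB. But every aliquot of this batch will be boiled in SDS. A chain that once held cobalamin and iron-sulfur clusters will blot just like one that never did, so neither activity nor cofactor loading affects my standard.

The existing construct therefore covers it. I'll transform BL21(DE3), grow it in ordinary aerated medium and induce with IPTG. I'll dissolve the protein in urea and purify it on nickel resin, which also lets me recover whatever is in inclusion bodies. Then I'll measure the concentration, boil it in sample buffer and freeze single-use aliquots for the dilution series.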